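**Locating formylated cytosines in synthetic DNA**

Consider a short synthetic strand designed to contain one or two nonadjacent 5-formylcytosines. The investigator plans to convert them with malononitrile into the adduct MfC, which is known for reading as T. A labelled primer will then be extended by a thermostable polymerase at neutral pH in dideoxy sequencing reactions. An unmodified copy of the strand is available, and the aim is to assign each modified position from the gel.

The polymerase must pass through the adduct, and a sequencing ladder is reliable only when strands end because of a terminator. At pH 7.0, Thermo Sequenase inserts both A and G opposite MfC, and A insertion makes it pause. The stopped strands form bands that imitate sequencing signals. Supplying extra dATP is therefore counterproductive, whereas favouring G reduces the pausing, though it does not remove it.

1. Prepare a mix giving final concentrations of 37.5 µM dATP, 150 µM dGTP, 75 µM dCTP and 75 µM dTTP. This is the main measure for improving read-through.

2. Check the mix when using a different polymerase, which should benefit if it shares this response to A and G. Extend the modified and unmodified strands without terminators, using both this mix and 75 µM of each dNTP. Retain the new mix if the MfC-specific stall diminishes relative to full-length product. Apply the same check to longer templates, genomic DNA or another pH.

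3. Where strong pausing persists, examine the stalled product by mass spectrometry. If it carries an inserted A, try a dATP:dGTP ratio below 1:4, and keep that ratio if read-through improves.

4. Assemble six 10 µL reactions. For Thermo Sequenase, suitable amounts are 3 pmol primer, 4 pmol template and 2 U enzyme per tube.

5. Give the first four tubes one terminator each: 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP or 3 µM ddTTP. MfC produces some ddGTP termination, so these lanes alone can make it look like C.

6. Include 112.5 µM 3,7-dideaza-ddATP in the fifth tube, and leave the sixth without terminator. Hold the pH at 7.0, where the protonated analogue pairs with MfC but disfavours T.

7. Incubate at 60 °C for two hours and resolve the products side by side. If the analogue gives bands at template T, repeat with less of it.

Assign MfC only to positions where the band in the fifth lane is clearly stronger than the background in the sixth.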